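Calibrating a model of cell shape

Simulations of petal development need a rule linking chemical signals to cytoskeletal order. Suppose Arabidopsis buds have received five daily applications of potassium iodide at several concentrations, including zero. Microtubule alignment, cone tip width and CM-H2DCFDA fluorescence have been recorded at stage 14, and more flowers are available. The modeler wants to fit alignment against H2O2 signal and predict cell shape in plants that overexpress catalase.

The prediction assumes that iodide changed only peroxide. However, repeated dosing can elevate superoxide in mature petals, so the fitted slope may combine two effects. Catalase overexpression need not reproduce that combination.

Before fitting, measure both signals at every dose. Incubate sibling petals for 30 minutes in either 40 µM dihydroethidium (DHE) or 10 µM CM-H2DCFDA, giving the latter three buffer washes. Image the central adaxial blade, fixing DHE gain on the brightest iodide group and CM-H2DCFDA gain on mock. After background subtraction, normalize each dye to its zero-dose value. Anticipate higher DHE and lower CM-H2DCFDA, but verify this, since agreement between laboratories is incomplete.

If the signals move oppositely in step, regression cannot separate their contributions. Present the curve as a response to iodide and withhold the catalase prediction. One reasonable but untested way forward is to titrate n-propyl gallate into the iodide treatment until DHE matches mock, then remeasure alignment and shape. Avoid going below mock, because superoxide scavenging itself widens tips.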